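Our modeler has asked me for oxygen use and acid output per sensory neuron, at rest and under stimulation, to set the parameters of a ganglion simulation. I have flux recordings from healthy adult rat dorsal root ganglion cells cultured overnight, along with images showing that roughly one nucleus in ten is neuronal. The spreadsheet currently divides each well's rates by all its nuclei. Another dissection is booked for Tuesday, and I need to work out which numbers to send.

These recordings arise when a whole ganglion is dissociated, leaving a few huge neurons among many small cells, and the sensor sums their activity. Dividing by all nuclei treats them as equal contributors. If neurons produce nearly everything, that understates their rate about tenfold. Even allowing for size, I could wrongly give glia half the acidification by assuming they are highly glycolytic. They can contribute minimally to both signals, though the evidence is slim enough that I want our own measurement.

Purification might lose the large neurons and bias the parameters, so on Tuesday I'll do this instead.

1. I'll clear the suspension through 15% bovine serum albumin, resuspend in medium with 10% serum and cytosine arabinoside, and seed uncoated assay wells.

2. Soon after seeding, I'll wash sister wells repeatedly with medium. Neurons grip plastic weakly, so mainly other cells should stay. I'll try several delays and wash counts.

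3. On Wednesday, I'll record washed and mixed wells in one run with the same injections.

4. I'll fix them and count NeuN and DAPI staining in the measured area, accepting only washed wells with few neurons and plenty of other cells.

5. From background-corrected rates, I'll calculate the non-neuronal share, s = (washed rate / mixed rate) × (non-neuronal number in mixed wells / non-neuronal number in washed wells). Each readout needs its own s at rest and under stimulation.

6. If s is small, I'll estimate the rate per neuron as mixed rate × (1 − s) / neuron number, with rates and counts referring to the same area. If it is large, I'll enrich or supply clearly labeled mixed-culture values.

I'll tell the modeler that leftover neurons inflate s, that satellite glia may wash away, and that glia may act differently without neurons. These values will describe overnight cultures, so applying them to an intact ganglion remains an assumption.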